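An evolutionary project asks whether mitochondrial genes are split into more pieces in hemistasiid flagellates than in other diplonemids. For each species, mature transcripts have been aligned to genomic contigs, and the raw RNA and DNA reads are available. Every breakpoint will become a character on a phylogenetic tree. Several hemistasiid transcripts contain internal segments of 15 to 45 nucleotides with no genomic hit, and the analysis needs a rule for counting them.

The rule follows from how the RNA is made. Each module is transcribed with flanking sequence, trimmed and joined to its neighbours. Some modules also undergo dense A-to-I and C-to-U editing, often near an end. Inosine is read as G, so genomic A appears as cDNA G, and genomic C appears as cDNA T.

An aligner penalises these differences and stops at the cluster. The module's edited end is left unmatched, and counting it as another piece creates a false breakpoint. If this has happened, its template must directly adjoin a neighbouring hit, which gives the procedure.

1. Collect the DNA immediately after the upstream hit and before the downstream hit, in transcript orientation, taking somewhat more than the gap length.
2. Replace G with A and T with C in both DNA and cDNA. Edited and unedited bases now look alike.
3. Extend from both sides without gaps, because substitutions preserve length. One neighbour or both may supply the segment.
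4. Return to four letters and check the direction of each difference, since recoding also hides the reverse changes. At equal base frequencies, L recoded bases match a given position by chance with probability 0.5^L. Three bases therefore fit one time in eight, and twenty about one time in a million.
5. Consider residual junctional T runs as appended uridines, which can reach about 50 nucleotides.
6. If the extension fits, enlarge the module without adding a breakpoint. Record edits and appended uridines separately, and flag bases of ambiguous origin.
7. Remap RNA in the reduced alphabet, exclude variants using DNA reads, and seek precursors linking the segment to both module body and unprocessed flank. Editing should generally improve protein similarity to homologues.
8. If neither flank fits, search all contigs and raw DNA reads just as tolerantly, leaving unlocated segments unassigned.

Evidence for false mini-modules comes from only one species, and lineages differ in both editing and fragmentation, so test every gap before scoring it.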